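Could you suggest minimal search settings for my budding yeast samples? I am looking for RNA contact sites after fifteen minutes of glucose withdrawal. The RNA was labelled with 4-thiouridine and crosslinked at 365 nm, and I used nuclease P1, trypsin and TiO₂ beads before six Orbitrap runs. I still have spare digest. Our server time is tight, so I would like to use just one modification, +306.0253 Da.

Make room for a second, +385.9916 Da, which is your H₂S-depleted nucleotide plus another HPO₃. P1 chemistry predicts your monophosphate, but this diphosphate can outnumber every other adduct, and your search would give no sign of missing it. Set both as cleavable and compare their counts in one file first, since support for that ranking is limited. Then incubate spare digest with lambda phosphatase, checking separately that ordinary phosphopeptides drop. If the heavier adduct holds up, its additional phosphate most likely belongs to the nucleotide. If it vanishes, suspect phosphorylated peptides.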